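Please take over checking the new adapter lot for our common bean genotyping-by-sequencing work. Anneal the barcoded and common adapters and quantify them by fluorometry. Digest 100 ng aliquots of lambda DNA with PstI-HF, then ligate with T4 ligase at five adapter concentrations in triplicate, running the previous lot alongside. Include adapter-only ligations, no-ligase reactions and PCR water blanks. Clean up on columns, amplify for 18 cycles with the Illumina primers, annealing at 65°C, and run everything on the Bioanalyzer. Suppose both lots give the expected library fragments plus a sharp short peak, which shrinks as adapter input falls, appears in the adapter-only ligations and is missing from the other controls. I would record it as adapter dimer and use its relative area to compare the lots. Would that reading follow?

I start by asking what else could make a sharp short peak. Primer dimer is the obvious candidate, since Illumina primers are long and there are 18 cycles. However, it should also appear in the water blanks and no-ligase reactions. Leftover adapters, or adapters priming on each other during PCR, would likewise need no ligase. The absence of the peak from those controls argues strongly against all three.

Could it be a small lambda fragment? PstI does release some short pieces, and these would amplify efficiently once ligated. But they cannot explain a peak in adapter-only ligations, which contain no lambda. Contamination with an old library should not depend on ligation or track adapter input. A product that needs adapters and ligase, needs no insert and declines as adapters are diluted behaves just as adapter dimer should. PstI overhangs are self-complementary, so there is a straightforward way for the adapters to pair.

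Then I consider whether relative area is a fair comparison. Columns lose some short molecules, while PCR favours those that remain, so the area will not equal the dimer fraction in the original ligation. Both lots undergo the same processing, though, and the amplified fraction is what matters for sequencing. A PCR plateau could compress differences, but five concentrations and a peak that responds to input show that the assay has a usable range. Fluorometry limits the chance of mistaking a concentration difference for a quality difference.

Lambda also differs from bean DNA in its density of cuttable sites, particularly because plant methylation blocks many PstI sites. That would matter if you were choosing the working adapter concentration for bean libraries. Here you are comparing lots, for which a uniform substrate with predictable fragments is an advantage.

Yes, that reading would follow, and I would go ahead as planned, recording the peak as adapter dimer and comparing its relative area at matched inputs. I am quite confident that the risk of misidentifying it is small.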